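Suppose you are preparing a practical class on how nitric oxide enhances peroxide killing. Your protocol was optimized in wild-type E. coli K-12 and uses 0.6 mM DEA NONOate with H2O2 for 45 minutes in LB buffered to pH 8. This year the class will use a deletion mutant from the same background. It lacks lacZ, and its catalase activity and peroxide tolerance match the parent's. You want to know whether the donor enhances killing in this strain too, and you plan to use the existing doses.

Now, when does carrying a donor dose into a mutant get us into trouble? It happens when the mutation removes the target that made the high dose worthwhile. A little nitric oxide blocks respiration and so promotes Fenton damage. Much more is needed to inhibit catalase fully, and that much also protects cells, possibly by binding iron. Take catalase away, and the protection can hide the sensitization that remains. You would then have to come down to about 0.06 mM donor.

But look at what our strain has lost. It is missing an enzyme for using lactose, and its catalase is normal. The high dose still has its main target, so go ahead with 0.6 mM and your usual peroxide concentration.

Set up four tubes, containing no addition, donor, peroxide, and both. Plate them, and divide each count by the untreated count to get survival, S. Then take log10[S(both) / (S(donor) × S(H2O2))]. If that is reliably below zero in independent cultures, nitric oxide sensitizes your strain, and you can read the result at face value.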